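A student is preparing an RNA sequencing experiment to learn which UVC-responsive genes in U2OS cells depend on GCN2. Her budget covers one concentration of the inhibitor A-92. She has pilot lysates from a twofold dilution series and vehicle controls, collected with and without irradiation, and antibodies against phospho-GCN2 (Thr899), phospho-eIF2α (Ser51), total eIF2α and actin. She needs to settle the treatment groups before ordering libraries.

**1. Most people would first look for the dose that erases phospho-GCN2. How could that spoil the gene list?**

A-92 can stop eIF2α phosphorylation while Thr899 autophosphorylation remains strong. Chasing that band could make her abandon a working drug, or use so much that it raises phospho-eIF2α itself. Her libraries would then include a response to drug-induced stress.

**2. Which concentration belongs in the sequencing experiment?**

She should blot every lysate and calculate R, phospho-eIF2α divided by total eIF2α. The fraction of the response remaining is (R with UVC and drug − R with vehicle alone) / (R with UVC and vehicle − R with vehicle alone). She wants the lowest dose that brings this near zero without lifting R in unirradiated cells, however dark the Thr899 band stays.

**3. What should she verify before paying for libraries?**

Laboratories have had mixed results with this mismatch, so she should confirm that GCN2 knockdown suppresses the Ser51 rise similarly in her cells. If other kinases contribute, the level in irradiated knockdown cells becomes her target.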